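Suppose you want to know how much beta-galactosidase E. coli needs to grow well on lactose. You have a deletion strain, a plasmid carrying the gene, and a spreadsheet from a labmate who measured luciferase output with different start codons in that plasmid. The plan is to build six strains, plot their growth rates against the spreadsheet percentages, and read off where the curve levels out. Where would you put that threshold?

You can't put it anywhere yet, because your horizontal axis belongs to luciferase. Move a start codon onto another gene and its strength may rise or fall severalfold, with every upstream base unchanged. Even the familiar canonical starts can switch order. The likely reasons are that the message folds differently and offers different starts nearby. Your plateau could simply be three strains making the same amount of enzyme.

So make the series on the gene you care about. Look through its first codons for another in-frame start, which might sustain expression whatever you do. Then order primers with N at each of the three start positions, build the pool, and sequence it to see that all four bases are evenly present.

How many colonies do you pick? If a fraction f falls in the range you want, n picks succeed with probability one minus the nth power of one minus f, or 1 − (1 − f)^n. If two codons out of 64 land near the bend, 95 picks give you about 95%. Many may be inactive, and X-gal color helps you sort them. That cheap prescreen matters more if you add the permease, randomizing both genes and joining them by Golden Gate, because you then have 4,096 combinations.

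Now measure enzyme output and growth beside the unmodified parent. In a pathway you would follow intermediates too, since a pileup points to the next enzyme. Keep useful clones even when their codons look absurd, and sequence, rebuild and retest them. Pilot each across a wide dilution series, and don't appoint any codon your negative control. Measure protein as well, since in an operon, losing a standard start can go with more protein from the same amount of message. Then plot growth against measured enzyme and find your threshold.

If you can afford only ten strains, rank the standard start and its nine single-base neighbors on this gene. The evidence covers few genes, all in E. coli, and doesn't settle which pool size is best.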